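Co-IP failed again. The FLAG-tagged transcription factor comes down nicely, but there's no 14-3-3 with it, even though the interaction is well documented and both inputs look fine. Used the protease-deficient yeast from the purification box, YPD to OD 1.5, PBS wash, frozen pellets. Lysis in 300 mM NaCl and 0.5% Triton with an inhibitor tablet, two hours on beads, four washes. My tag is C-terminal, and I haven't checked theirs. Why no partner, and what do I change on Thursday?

My best bet is lost phosphorylation. 14-3-3 usually binds phosphorylated sites, and standard inhibitor tablets cover only proteases. The PBS wash also removes glucose, which can change phosphorylation within minutes. Next likeliest is dissociation in 300 mM salt, followed by the wrong growth condition, then the tag.

On Thursday, I would make these changes:

- Grow fresh cells to OD 0.6 to 0.8, or match the published condition. Filter or spin briefly, skip the wash and freeze immediately.
- Add 50 mM NaF, 50 mM beta-glycerophosphate and 5 mM sodium pyrophosphate to the lysis and wash buffers.
- Drop to 100 to 150 mM NaCl and 0.1% Triton, bind for one hour at 4°C and wash three times quickly.
- Include an untagged strain, since gentler washing raises 14-3-3 background.

To identify the cause, split the beads and wash half at 300 mM. If the partner survives both washes, phosphorylation was probably the problem. If it survives only the gentle one, salt matters. Elute with FLAG peptide, because Bmh1 and Bmh2 run close to antibody light chain.

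Check the paper's tag position beforehand, but retag only if this fails and theirs differs. Otherwise, fall back on crosslinking cells with 1% formaldehyde for ten minutes, quenched with glycine.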